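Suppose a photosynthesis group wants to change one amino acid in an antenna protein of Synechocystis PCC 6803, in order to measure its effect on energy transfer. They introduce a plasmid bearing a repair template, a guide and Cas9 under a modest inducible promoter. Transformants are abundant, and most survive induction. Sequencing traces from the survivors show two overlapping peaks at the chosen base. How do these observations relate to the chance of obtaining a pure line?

Those double peaks come from a cell with roughly twenty chromosomes. If each converts independently with probability p, all convert with probability p^20. This simplification ignores copying between chromosomes and segregation, but shows why nearly every copy must be cut. Meanwhile, uninduced cutting kills transformants. Lowering promoter strength reduces both leak and p, so you need strong transcription with tight gating. Use Ptrc, its 5′ UTR and constant region, then riboswitch B. Evidence covers few loci, so check killing and allele loss. Finally, cure on nickel using PnrsB driving LVA-tagged MazF.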